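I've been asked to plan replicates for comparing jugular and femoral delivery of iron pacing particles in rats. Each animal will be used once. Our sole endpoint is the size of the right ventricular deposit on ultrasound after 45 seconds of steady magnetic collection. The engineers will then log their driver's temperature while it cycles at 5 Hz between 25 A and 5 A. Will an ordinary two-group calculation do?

That cycle keeps a pull on loose material at all times, and material that can't back away can't strike again. This is probably why a 5 A baseline all but prevents pacing. If I needed captured beats, I would accept washout and use 40 ms pulses separated by 160 ms with the field fully off.

But poor capture can only spoil a result that depends on the pulsing, and my image is taken before the first pulse. These hearts may well never be paced, and the deposit measurements will be the same. I'll leave the waveform alone, randomise rats between routes, and do the usual calculation from between-animal variation in deposit size.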